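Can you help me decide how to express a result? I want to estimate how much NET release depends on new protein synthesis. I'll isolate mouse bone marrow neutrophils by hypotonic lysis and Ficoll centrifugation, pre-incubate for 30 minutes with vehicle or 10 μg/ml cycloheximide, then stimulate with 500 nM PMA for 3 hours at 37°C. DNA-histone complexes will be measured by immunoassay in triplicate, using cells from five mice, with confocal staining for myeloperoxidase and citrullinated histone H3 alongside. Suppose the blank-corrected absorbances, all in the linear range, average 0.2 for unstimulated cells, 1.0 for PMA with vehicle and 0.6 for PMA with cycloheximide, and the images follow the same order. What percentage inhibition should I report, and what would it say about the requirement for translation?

The relevant quantity is the signal induced by PMA, so the unstimulated value must be subtracted from both stimulated values. PMA adds 0.8 absorbance units with vehicle and 0.4 with cycloheximide. Comparing 0.6 directly with 1.0 would give 40%, but would count baseline material as part of the response.

One possible concern is that cycloheximide kills neutrophils before they can respond. To explain the result, it would have to remove about half of the responsive cells within 3.5 hours. That is unlikely at 10 μg/ml, a conventional dose that neutrophils generally tolerate over such a short period. Dying cells also tend to release nucleosomes, which would add signal to this assay. A cycloheximide-only well with a viability stain would document the point. The matching myeloperoxidase and citrullinated histone images support a real reduction in NETs.

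The result to report is 100 × (1.0 − 0.6)/(1.0 − 0.2), or 50% inhibition of PMA-induced NET release, measured as DNA-histone complexes. It should be calculated for each mouse from its averaged triplicates and presented as the mean of five values with a confidence interval. Since this dose and pre-incubation should suppress most translation, the result indicates a partial requirement: new protein synthesis is needed for the full response at three hours, while about half of the response persists and presumably relies on existing proteins.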